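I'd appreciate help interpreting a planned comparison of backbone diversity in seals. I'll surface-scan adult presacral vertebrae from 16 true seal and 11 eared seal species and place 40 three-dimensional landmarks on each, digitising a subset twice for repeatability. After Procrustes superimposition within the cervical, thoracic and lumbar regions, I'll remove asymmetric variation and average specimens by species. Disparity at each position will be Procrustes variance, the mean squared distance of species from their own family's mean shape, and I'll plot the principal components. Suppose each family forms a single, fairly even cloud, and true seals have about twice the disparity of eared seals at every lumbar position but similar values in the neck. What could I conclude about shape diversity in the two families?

Let's start with what could double a variance artificially. We have 16 species against 11, but Procrustes variance is an average, so it doesn't grow with species number as a range would. Measuring from each family's own mean biases it downward by factors of 15/16 and 10/11. That inflates the ratio by about 3%, far short of twofold, and would affect the neck equally.

Could a few odd species be responsible? For two of our 16 to double the variance, each would need to lie roughly three times as far from the centre as the others. We would expect that to stand out on the leading principal components, yet the clouds are even.

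We might also wonder whether lumbar landmarks are harder to place in true seals. That error would have to rival all the variation among eared seal species, which is unlikely after averaging, and our repeat digitisations will show its size.

So we can conclude that the sampled true seals are about twice as disparate in lumbar shape, or roughly 1.4 times as far from their family mean, while neck diversity is similar. The difference is regional, with the comparison made between families at each position. Whether locomotion, body size or evolutionary history produced it is a separate question.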